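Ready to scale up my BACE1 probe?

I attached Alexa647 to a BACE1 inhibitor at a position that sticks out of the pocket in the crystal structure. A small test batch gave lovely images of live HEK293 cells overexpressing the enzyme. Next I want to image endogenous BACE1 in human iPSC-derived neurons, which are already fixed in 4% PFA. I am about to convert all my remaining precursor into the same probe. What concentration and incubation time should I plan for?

Best answer: Hold on to that precursor. Live cells packed with enzyme are an easy test, and an Alexa647 probe can pass it while giving nothing on fixed cells or endogenous BACE1.

Your structure shows that there is room for a linker. It cannot tell you what an inhibitor-sized dye will do to affinity. With the cyanine Alexa647, potency can end up around a hundred times worse than with the rhodamines Alexa488 or Alexa568. The mechanism is unproven and the ranking may not carry over to every inhibitor, so check yours.

Make a little Alexa488 conjugate and measure its IC50 on the same plate as your current probe and the parent compound. Include probe-only wells if the readout is fluorescent.

Next, try both probes on spare fixed neurons at 100 to 300 nM for 15 minutes at room temperature, with unfixed cells for comparison. Buffer at pH 7.4 is fine. Believe the signal only if pretreatment with about 2 µM unlabeled inhibitor removes it and a knockout or active-site mutant lacks it. Scale up whichever probe works there, and deal with autofluorescence afterward.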